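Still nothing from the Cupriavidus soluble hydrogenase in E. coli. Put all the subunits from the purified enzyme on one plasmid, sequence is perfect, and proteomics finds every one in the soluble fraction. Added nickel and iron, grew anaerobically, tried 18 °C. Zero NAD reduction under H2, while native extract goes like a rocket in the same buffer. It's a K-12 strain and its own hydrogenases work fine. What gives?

You're most likely missing the maturation genes, especially hoxW. Its protease removes HoxH's C-terminal extension after nickel insertion. It isn't part of the purified enzyme, and E. coli's equivalents are specific to their own hydrogenases.

1. Add hoxW first. Search your proteomics for HoxH's C-terminal peptides, or compare its size with native HoxH by blot. An intact extension confirms stalled maturation, though failed metal insertion also prevents cleavage.
2. The host Hyp proteins may load HoxH poorly, so in parallel build a version with hoxW plus Cupriavidus hypABCDEF. For aerobic expression, include hypX for CO ligand supply and the nickel permease hoxN.

Keep the nickel and cool induction, and prime assays with about 5 µM NADH. If HoxH is processed and reduces benzyl viologen but not NAD, add FMN and check HoxFU.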